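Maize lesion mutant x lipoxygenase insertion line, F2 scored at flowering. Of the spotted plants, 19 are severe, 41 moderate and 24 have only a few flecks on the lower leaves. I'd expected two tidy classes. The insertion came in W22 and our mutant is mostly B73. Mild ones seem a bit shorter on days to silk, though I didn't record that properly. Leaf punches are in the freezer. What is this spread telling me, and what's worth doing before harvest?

Your 19:41:24 fits 1:2:1 well, suggesting one locus with a dosage effect. My first bet is the lipoxygenase insertion, with heterozygotes intermediate, although a W22 versus B73 modifier could look identical, and lesion mutants are notoriously background sensitive. If your lesion allele is dominant, its own dosage could contribute, but that alone predicts two classes at 1:2.

Genotype the frozen punches for the insertion and, if possible, the lesion allele. If severity tracks insertion copy number, the cause is that gene or linked W22 sequence. If neither locus explains it, compare severe and mild pools with genome-wide markers.

Before harvest, I would do the following:

- Tag each plant to match its punch, photograph the same leaf position, and rescore in two weeks to see whether mild plants catch up.
- Self several plants per class and cross some to B73, if pollen and fresh silks remain. With one dosage locus, the extremes should breed true for severity and the moderates should split again.
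- Record whatever silking dates you still can, including unspotted siblings. Earlier silking could reflect healthier plants or background, so don't interpret it yet.
- Harvest ears individually.

Next season, grow lesion mutant by plain W22 families as a background control. A second insertion allele would be the best confirmation.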